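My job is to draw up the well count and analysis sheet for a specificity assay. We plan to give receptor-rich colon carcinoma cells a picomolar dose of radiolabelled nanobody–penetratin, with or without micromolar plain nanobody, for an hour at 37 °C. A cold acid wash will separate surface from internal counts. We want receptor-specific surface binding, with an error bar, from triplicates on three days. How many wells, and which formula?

Internalisation at 37 °C is what anyone would query first, but the acid wash separates that out.

Eighteen wells and one subtraction would be the quick answer. That assumes that the treatment changes only the thing it was chosen to change. If it also lowers another contribution to the signal, the two losses become indistinguishable. I remember that endocytosis inhibitors can, for unknown reasons, reduce the attachment of DNA nanostructures to cells, so that entry looks more strongly blocked than it is.

The mechanism needn't be related for my arithmetic to fail similarly. My treatment is the plain nanobody, and the other contribution is conjugate clinging to cells without the receptor's help. I could end up with a tight error bar around an inflated number.

Indeed, peptide-free nanobody can lower penetratin conjugate binding on nominally receptor-negative cells, probably because the nanobody portion does some of the clinging. So I mustn't label the blockable counts "specific", or even "minimum specific".

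I need four conditions: our line and its knockout, each with and without blocker, matched for cell amount and run together. That makes 36 wells, or 72 with the unmodified tracer as a control. The sheet will flag the correction as unvalidated, convert counts to percentages of added activity, and calculate (total − blocked) on our line minus (total − blocked) on the knockout, with errors propagated from all four terms.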